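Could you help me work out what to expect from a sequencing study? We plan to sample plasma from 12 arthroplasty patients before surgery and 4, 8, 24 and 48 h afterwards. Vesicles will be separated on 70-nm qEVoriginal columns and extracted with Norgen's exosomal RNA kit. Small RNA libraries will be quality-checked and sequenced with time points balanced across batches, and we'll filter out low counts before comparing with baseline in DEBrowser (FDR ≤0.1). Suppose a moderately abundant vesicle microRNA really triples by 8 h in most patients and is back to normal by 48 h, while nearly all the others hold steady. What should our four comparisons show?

I'll follow one copy of this microRNA from the 8 h draw. While the blood waits, its vesicle shields it from RNases. Platelets could shed extra vesicles around it, but prompt, consistent spinning should keep that small. The column loses some vesicles and admits some lipoproteins, and surgical fluids have diluted the plasma, yet its share among mostly steady microRNAs should survive, and normalisation works on that share.

Next it faces ligation and PCR with few companions, so I wonder whether scarce input could manufacture or hide a change. Ligation bias can be large, but this molecule has the same sequence at baseline and 8 h, so the bias largely cancels. Random losses and amplification noise mainly afflict rare species, which are filtered out. Erasing a tripling would take a severalfold distortion that tracks sampling time, which is unlikely for a moderately abundant species in balanced batches.

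So I expect a significant rise at 8 h, near threefold or somewhat less because not everyone responds (roughly 1.2 to 1.6 in log2 units). At 4 and 24 h, I expect smaller rises whose significance depends on the kinetics, and at 48 h no difference. Nearly all other microRNAs should stay flat, with an occasional false positive possible at FDR 0.1.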